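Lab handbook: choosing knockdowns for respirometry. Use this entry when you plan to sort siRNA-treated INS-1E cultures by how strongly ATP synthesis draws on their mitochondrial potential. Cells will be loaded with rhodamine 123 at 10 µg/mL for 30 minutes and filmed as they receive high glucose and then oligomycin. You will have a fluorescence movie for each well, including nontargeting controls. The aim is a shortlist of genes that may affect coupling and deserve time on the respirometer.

Base the shortlist on fluorescence over the nucleus. In glucose-stimulated INS-1E cells, oligomycin dims the mitochondria themselves, so whole cells darken even when cytosolic dye is unchanged. A whole-cell ranking could therefore select genes for a hyperpolarization that never occurred.

1. Image finely enough to separate nuclei from mitochondria, for example with a 60×, NA 1.4 widefield objective at 0.18 µm per pixel. Nuclear fluorescence follows cytosolic dye, which is what this assay needs to measure.
2. Record baseline, high glucose, 2 µg/mL oligomycin and then 1 µM FCCP. Give each siRNA a second well with vehicle in place of oligomycin, so that drift is not scored as a response.
3. Extract a separate mitochondrial trace, for instance by spatial high-pass filtering. This exposes dimming in the signal that quenching is supposed to hold steady.
4. Make a maximum projection of the mitochondrial images over time, and outline nuclear areas that remain empty. Mitochondria move, so one frame cannot establish that an area stays clear.
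5. Measure those areas in the unfiltered images after subtracting background. Filtering would discard the diffuse signal you need. This measurement removes the false drop.
6. Confirm that nuclear fluorescence decreases with glucose and increases with FCCP, which shows that it responds to potential. Move any condition that fails to calibrated, nonquenching TMRM.
7. Compare each oligomycin well with its vehicle partner. Extra decline in both nuclear and whole-cell traces supports hyperpolarization. A decline confined to the whole-cell trace does not, and is what you should expect in control cells. Do not convert either into a coupling efficiency, since even the size of the potential change needs calibration.
8. Send forward knockdowns whose vehicle-corrected nuclear response reproducibly differs from the nontargeting control. Leave off those distinguished only by whole-cell dimming.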